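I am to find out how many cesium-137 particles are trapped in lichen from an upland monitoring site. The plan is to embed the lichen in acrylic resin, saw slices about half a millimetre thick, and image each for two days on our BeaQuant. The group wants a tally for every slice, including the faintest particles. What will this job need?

My instinct is to tally everything above background, but lichen is porous and may leave air pockets at the cut face. In thick epoxy sections of quartz with Cs-134 particles, such pockets give weak false hotspots on this detector. On average their counts rise for about 4–10 hours and then plateau, whereas long-lived particles stay steady and dust and electronic artifacts fade. Lichen in acrylic may behave differently, so I'll use that as my starting point and check it.

Thickness matters most. I'll polish to below about 100 µm, where pockets in epoxy give almost no false spots. The figure is approximate, and I'll regard anything thicker as at risk. Shifting a slice and imaging again would not clear it, since its pockets would shift too.

For slices too fragile to thin, and for my first thin one, I'll do the following.

First, I'll save timestamped events for all 48 hours, including the beginning, where any rise should show.

Second, I'll overlay an electron microscope image to locate voids, and use elemental mapping to help confirm particles. Cesium sorbed on trapped minerals could count just as steadily as a particle.

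Third, I'll choose references within that run: a few confirmed particles, some of them faint, a few visible pockets far from any particle, and an intact blank area.

Fourth, I'll split the run into 25 bins of 1.92 hours. For each reference and doubtful spot, I'll plot the counts in each bin divided by that spot's total. The patterns separate groups, but their accuracy for one spot is unproven, so any rejection will be recorded as probable.

If the particles or blank also climb, or the pockets don't, I'll list rising spots as unresolved. If the pockets climb while particles and blank stay flat, I'll leave rising spots out of the tally.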